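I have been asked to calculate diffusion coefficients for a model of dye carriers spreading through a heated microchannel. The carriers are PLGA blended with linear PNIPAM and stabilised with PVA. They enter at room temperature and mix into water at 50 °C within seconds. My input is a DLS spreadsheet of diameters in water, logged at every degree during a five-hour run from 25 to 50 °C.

Diffusivity varies inversely with diameter, so I need the size produced by sudden heating. Uncrosslinked PNIPAM particles end up larger when warmed slowly, and waiting in water is unlikely to remove the difference. This spreadsheet could make my coefficient roughly twofold too low.

I will remeasure after a single jump from 25 to 50 °C, at 10 °C/min or more and as near the channel's rate as possible. That diameter goes into D = kT/(3πηd), using water's viscosity at 50 °C. I will state the achieved rate and flag any mismatch with the channel.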